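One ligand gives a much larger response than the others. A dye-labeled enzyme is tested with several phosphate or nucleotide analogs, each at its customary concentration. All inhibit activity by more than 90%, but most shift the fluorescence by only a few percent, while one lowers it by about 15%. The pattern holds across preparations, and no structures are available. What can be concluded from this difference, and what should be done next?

That ligand may change the dye's environment or quench it directly, so this alone doesn't establish a distinct conformation or a larger movement. Similar inhibition can come from different states, and needn't mean equal occupancy under the fluorescence conditions.

- First, add each complete ligand mixture to free dye and denatured labeled enzyme, checking pH and absorbance at both wavelengths. This exposes quenching and inner filter effects. Aluminum fluoride, for example, can quench FITC on a labeled pump, apparently nonspecifically, though other enzymes and dyes may differ. If your ligand quenches these controls, study its state another way, since subtraction is unreliable.
- Next, titrate each to saturation, since customary concentrations aren't necessarily equivalent. Converging plateaus point to occupancy, while different plateaus support different bound states.
- Then preincubate with a weakly responding ligand, which should block the large response if they share a site.

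If the difference survives, use limited proteolysis or a second labeling position to distinguish a wider conformational change from a local effect on the dye.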